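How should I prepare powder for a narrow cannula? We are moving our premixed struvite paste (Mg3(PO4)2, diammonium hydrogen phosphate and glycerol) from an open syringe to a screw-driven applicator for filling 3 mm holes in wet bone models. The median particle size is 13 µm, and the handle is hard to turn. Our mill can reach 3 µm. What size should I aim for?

Mill only a quarter to 3–4 µm and mix it, dry, with the remaining coarse powder. Small grains probably fill voids and free glycerol for flow.

Grinding the whole lot can make the handle stiffer and leave hardly any struvite. About as much powder reacts, but it forms the lower hydrate, dittmarite, apparently because water struggles to get in. Don't count on tiny holes to prevent that.

Few blends have been tested, so measure force in your applicator and run diffraction on set plugs. Cut back the fines if handling allows, as even a quarter sacrifices some struvite.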